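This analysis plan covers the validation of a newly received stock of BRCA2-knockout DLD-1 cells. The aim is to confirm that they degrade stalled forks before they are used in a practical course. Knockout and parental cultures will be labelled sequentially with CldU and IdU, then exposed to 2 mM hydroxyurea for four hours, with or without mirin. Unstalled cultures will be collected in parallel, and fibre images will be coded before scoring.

Samples will be spread directly. Prior digestion with S1 nuclease is needed when degradation may spare one labelled strand and leave tracts apparently intact, as is proposed for RAD52 inhibition. BRCA2-deficient cells lose both nascent strands, so their degradation is visible without it.

The endpoint will be median IdU length in dual-labelled fibres, divided by the corresponding unstalled median for each biological replicate. The stock will pass if this ratio is consistently lower in knockout than in parental cells and is restored by 50 µM mirin.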